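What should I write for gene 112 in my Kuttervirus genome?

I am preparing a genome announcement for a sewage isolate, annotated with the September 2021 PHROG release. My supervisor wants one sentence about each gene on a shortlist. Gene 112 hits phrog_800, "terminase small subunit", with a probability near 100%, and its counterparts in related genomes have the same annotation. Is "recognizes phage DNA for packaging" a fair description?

Best answer: Probably not, because that family appears to be misnamed. Your score shows that the protein belongs to phrog_800, but it cannot vouch for the name. The related genomes may simply have inherited the same label.

Search your full annotation for "terminase". In Kuttervirus, expect an adjacent small and large subunit pair far from the phrog_800 gene. That pair already accounts for the role.

Next, read the genes following 112. Look for thymidylate synthase, deoxynucleoside monophosphate kinase and nucleoside triphosphate pyrophosphohydrolase, which all handle DNA precursors.

Then build an HHblits profile against UniRef30 and search pdb70. Look for deoxynucleoside kinase hits with probability above 80%, E-value below 1e-3 and coverage of most of the protein.

If these checks agree and the layout recurs in relatives, write "putative deoxynucleoside kinase, predicted to help supply building blocks for DNA replication". Note the original label, release and your evidence. If structure and context disagree, write "function uncertain". The correction is computational, so establishing the activity and exact substrate would take an enzyme assay.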